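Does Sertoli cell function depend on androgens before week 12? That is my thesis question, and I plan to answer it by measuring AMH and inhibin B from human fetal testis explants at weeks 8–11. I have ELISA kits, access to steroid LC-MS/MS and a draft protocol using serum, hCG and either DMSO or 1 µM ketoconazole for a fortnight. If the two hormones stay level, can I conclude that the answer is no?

Move hCG into a separate 1 IU/mL stimulation arm, and run your main comparison without gonadotropins. With hCG present, ketoconazole may fail to lower testosterone appreciably, perhaps because extra drive compensates for the inhibited enzymes. Level AMH and inhibin B would then tell you nothing about androgen dependence. Your controls should manage without it, as even second-trimester explants do.

Divide each fetus between the arms, matching DMSO at 0.1%. Change the medium completely every two days and keep one 14-day pool per fragment. Before opening the ELISAs, measure testosterone and androstenedione, compute 100 × (1 − treated/vehicle mean for that fetus), and confirm the reduction with a paired test. Your youngest tissue should lose roughly two thirds of its testosterone.

Only then interpret AMH and inhibin B, ideally alongside INSL3. Include 1 µM flutamide too, since a similar fall under receptor blockade supports an androgen effect.

The masking is poorly documented and not every lab sees it. You can check by repeating your vehicle and drug pair with hCG on spare fragments.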